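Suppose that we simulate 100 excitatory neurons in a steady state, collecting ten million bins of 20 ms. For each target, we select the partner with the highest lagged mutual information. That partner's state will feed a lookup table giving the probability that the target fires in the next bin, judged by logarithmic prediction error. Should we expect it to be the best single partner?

Small-sample bias is negligible with so many bins and only four state combinations. The score does, however, merge two behaviours, which can make one masquerade as the other. In learning tasks, habit passes for exploration because both produce choices of the poorer option.

Here a spike can predict either firing or silence. In a search for excitatory synapses, that lets anticorrelated, mostly unconnected pairs into the top ranks, so scores must be split by correlation sign at a suitable lag. But the harm requires that only one kind of prediction be wanted, and a lookup table uses both. Mutual information is exactly the expected reduction in its logarithmic error.

Expect the selected partner to be best, apart from near ties, and use the unsigned ranking as planned.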